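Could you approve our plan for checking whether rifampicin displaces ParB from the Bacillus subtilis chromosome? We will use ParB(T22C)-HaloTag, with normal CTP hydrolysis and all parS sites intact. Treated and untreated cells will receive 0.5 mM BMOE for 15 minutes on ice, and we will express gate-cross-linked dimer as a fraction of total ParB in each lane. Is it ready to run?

Unequal sample amounts are the obvious worry, but normalizing within each lane covers that. My concern is that you are judging traffic by the number caught at one stage, which also depends on how soon they move on. Mice with poorly migrating macrophages can have normal abdominal cell counts, possibly because slower arrival is offset by slower departure.

Your stage is the closed gate, and hydrolysis probably empties it quickly. Both samples could sit at background, and you would report no displacement whatever the drug did.

Even with every parS present, this protein barely cross-links in cells, apparently because much of the localized ParB is open. Don't substitute hydrolysis-blocked E78Q, which closes largely without parS and so cannot report loading either. Run ChIP-qPCR with anti-ParB serum on treated and untreated cells, preferably with untagged protein. Compare recovery relative to input at each parS, its flanks and a distant locus, with a strain lacking parS as your baseline.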